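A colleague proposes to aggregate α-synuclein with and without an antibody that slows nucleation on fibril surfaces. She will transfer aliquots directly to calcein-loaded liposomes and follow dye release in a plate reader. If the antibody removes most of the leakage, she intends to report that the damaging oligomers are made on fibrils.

Leakage cannot distinguish missing oligomers from inactive ones. In recombinant Aβ42 vesicle assays, the chaperone BRICHOS R221E inhibits surface nucleation but also suppresses the most strongly permeabilising oligomers after they form. Should her antibody do likewise, she could name the wrong source.

She should briefly incubate halves of an untreated midpoint sample with working-dose antibody or buffer, then read both beside antibody alone. If leakage holds, she should confirm the route by seeding. If it drops, she should name a source only when kinetic fitting, seeding and an unrelated inhibitor agree.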